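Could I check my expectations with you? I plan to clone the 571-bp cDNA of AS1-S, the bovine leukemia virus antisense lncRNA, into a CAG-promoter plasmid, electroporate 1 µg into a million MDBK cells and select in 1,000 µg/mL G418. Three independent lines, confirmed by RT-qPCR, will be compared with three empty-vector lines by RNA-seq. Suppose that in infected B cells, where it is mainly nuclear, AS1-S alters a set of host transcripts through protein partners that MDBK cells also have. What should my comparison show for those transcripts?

My first question is whether the RNA will sit where its partners work. A microgram is roughly 100,000 plasmids per cell, but selection leaves perhaps a few integrated copies. CAG could still sustain roughly hundreds to thousands of transcripts per cell, against perhaps a few to tens from the weak viral antisense promoter, so supply is ample.

What worries me is processing. Native nuclear retention plausibly depends on slow, inefficient processing in the proviral context. A typical CAG cassette adds an efficiently spliced intron and a strong polyadenylation signal, both of which promote export. If export takes roughly 20 minutes and the RNA survives four hours, under a tenth is nuclear. Overexpression could leave a useful nuclear pool, but that would be mostly RNA in transit, and the cytoplasmic excess could divert shuttling partners. Whole-cell RT-qPCR would pass either way.

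I therefore expect mainly cytoplasmic AS1-S, with the B-cell targets changing weakly or inconsistently, possibly alongside unrelated overexpression effects. A negative result would not refute your supposition. Before sequencing, I would measure nuclear and cytoplasmic AS1-S against U6 and spliced GAPDH controls, and build lines using the native 3′ LTR promoter and processing sequences, checking their localization too.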